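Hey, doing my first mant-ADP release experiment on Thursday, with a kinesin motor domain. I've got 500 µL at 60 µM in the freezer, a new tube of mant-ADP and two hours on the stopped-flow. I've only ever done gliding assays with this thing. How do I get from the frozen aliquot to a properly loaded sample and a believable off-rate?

Load the motor with excess mant-ADP, remove the free dye, then chase with unlabeled ATP. Do the loading before your slot starts.

Thaw 150 µL, spin it hard for ten minutes in the cold and add 250 µM mant-ADP. Use your usual buffer, or 25 mM HEPES pH 7.2, 50 mM KCl, 2 mM MgCl2 and 1 mM EGTA, without ATP. Allow 30 to 60 minutes at room temperature, since the resident ADP leaves slowly. If your storage buffer contains nucleotide, desalt first. Desalt after loading too, just before your slot, dilute to 2 µM (roughly 3 mL) and keep it cold and dark.

Mix 1:1 with 1 mM MgATP at 25 °C, exciting at 355 nm with a 400 nm long-pass emission filter. Fluorescence should fall. Without microtubules, kinesin-1 releases at roughly 0.01 per second, so record 500 seconds initially, then adjust to cover five half-lives or more. Fit four or five traces to single exponentials.

You can believe the rate if doubling the ATP and narrowing the excitation slits both leave it unchanged, ruling out rebinding and bleaching. A flat trace usually means poor loading, so try exciting at 280 nm to favor bound dye.

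If time allows, add a few micromolar taxol-stabilized microtubules to the chase and record for a few seconds. A healthy motor should release dramatically faster.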